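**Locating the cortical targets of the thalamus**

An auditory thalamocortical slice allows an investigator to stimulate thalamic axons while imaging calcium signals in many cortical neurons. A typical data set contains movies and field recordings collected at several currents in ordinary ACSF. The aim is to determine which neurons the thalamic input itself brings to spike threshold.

A quick map made with gentle stimulation is likely to undercount these neurons. Network bursts (UP states) often ignite before direct spiking is recruited, so avoiding them by reducing current sacrifices the targets too. This ordering is sparsely documented and should be checked by stepping through intensities.

Instead, select a current that consistently produces UP states in ordinary ACSF but none in high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate). Verify that the early field potential survives unchanged, then map in high divalents. Raised spike thresholds may still conceal some targets.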